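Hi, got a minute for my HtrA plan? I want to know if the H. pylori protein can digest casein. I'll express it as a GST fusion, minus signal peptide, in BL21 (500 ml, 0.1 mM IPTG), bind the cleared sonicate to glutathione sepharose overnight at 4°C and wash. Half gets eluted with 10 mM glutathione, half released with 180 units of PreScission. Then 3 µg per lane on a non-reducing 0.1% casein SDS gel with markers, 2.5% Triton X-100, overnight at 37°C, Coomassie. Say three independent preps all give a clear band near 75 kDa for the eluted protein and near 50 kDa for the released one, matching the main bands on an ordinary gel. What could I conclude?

The thing to weigh is whether another protease could make those clear bands, since a zymogram can detect amounts too small to see with Coomassie. A single glutathione step can carry over E. coli proteins, and the host's own HtrA homologue, DegP, runs close to 50 kDa. With only the released sample, that would be a fair worry. But your two samples come from the same beads, and the activity moves from 75 to 50 kDa when you remove a tag of about 26 kDa. A host protease has no reason to shift like that, and SDS should separate it from any fusion protein it was riding on. You would need two different contaminants, each confined to the appropriate sample and each matching your main band, which is very unlikely.

PreScission also deserves a look, because at about 46 kDa it could run near the released protein. However, it is GST-tagged and should mostly stay on the resin, and it recognises a specific sequence, LEVLFQ/GP, making it a poor candidate for clearing casein. It is also never added to the glutathione-eluted half, so it cannot explain the 75 kDa band.

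You could therefore conclude that recombinant H. pylori HtrA digests casein in vitro, and that it recovers activity after SDS exposure whether loaded as the GST fusion or as the released protein. The shift in activity with tag removal is your strongest evidence. The band positions show where the protein migrated, so they don't establish that the active form is a monomer, since it can reassemble during renaturation. A mutant with the catalytic serine changed to alanine would be a nice confirmation of mechanism, but your plan answers the casein question as it stands.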